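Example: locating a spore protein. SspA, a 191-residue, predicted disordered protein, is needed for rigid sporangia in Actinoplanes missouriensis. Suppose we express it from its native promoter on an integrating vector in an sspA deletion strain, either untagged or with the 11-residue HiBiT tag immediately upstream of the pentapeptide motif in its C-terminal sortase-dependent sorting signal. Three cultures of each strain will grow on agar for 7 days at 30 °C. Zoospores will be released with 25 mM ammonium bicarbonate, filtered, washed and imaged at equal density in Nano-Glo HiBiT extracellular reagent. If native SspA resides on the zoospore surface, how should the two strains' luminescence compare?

Let's start with what makes the light. The reagent supplies furimazine and LgBiT, a protein of about 18 kDa that cannot cross an intact membrane. LgBiT becomes an efficient luciferase when it binds HiBiT, so we are measuring tag that it can reach. The untagged strain has no such partner, and because there is no excitation light, spore pigments and autofluorescence give us no competing signal.

Now we draw the protein and ask whether processing removes the tag. Sortase cuts within the pentapeptide, discards the downstream membrane segment and charged tail, and joins the upstream portion to the cell wall. Our tag is upstream, so it stays with mature SspA, and the recognition motif remains intact. It does sit near the anchor, where the wall could hinder LgBiT. However, that shielding would have to be nearly complete to defeat such a sensitive assay, and a disordered protein on the surface is unlikely to bury the tag. Restored sporangial rigidity would confirm that the tagged protein works.

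Next, suppose SspA were absent from the surface. Could we still see light? Protein released from sporangia or broken spores could react, but filtration removes large debris and washing removes soluble material. Dilute ammonium bicarbonate and a nonlytic reagent should leave these walled cells largely intact. We would then expect little signal above background, and assaying the final wash alongside the spores would reveal any appreciable soluble carryover.

So, if native SspA is on the zoospore surface, we expect the tagged strain to luminesce clearly and the untagged strain to remain near the reagent blank. Both carry SspA, but only one carries the peptide that completes the luciferase. That difference would support surface exposure, although it would not by itself prove covalent anchoring by sortase.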